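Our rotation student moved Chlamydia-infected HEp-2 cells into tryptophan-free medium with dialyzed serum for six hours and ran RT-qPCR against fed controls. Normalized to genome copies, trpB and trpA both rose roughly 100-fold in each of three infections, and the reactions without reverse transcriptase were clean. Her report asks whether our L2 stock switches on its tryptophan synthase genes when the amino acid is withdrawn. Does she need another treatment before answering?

These transcripts rise when tryptophan becomes scarce enough to lift repression, and a modest shortage suffices. Medium withdrawal becomes unreliable when the question is whether RNA drops downstream of tryptophan codons. That effect can stay absent despite strong trpRBA induction, so it calls for harsher treatment and its own positive control.

Her question concerns induction itself, so the experiment is adequate. She should divide each normalized starved value by its matched fed value, report the geometric mean with a confidence interval, and conclude that the stock derepresses the operon.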